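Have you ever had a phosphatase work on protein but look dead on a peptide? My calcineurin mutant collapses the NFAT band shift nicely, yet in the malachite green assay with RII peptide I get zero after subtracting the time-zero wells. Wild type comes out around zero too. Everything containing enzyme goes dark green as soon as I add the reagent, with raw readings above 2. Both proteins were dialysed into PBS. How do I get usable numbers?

Your PBS is almost certainly the problem. It contains about 10 mM phosphate, and malachite green saturates at around 100 µM, so even a hundredfold dilution swamps the assay. The NFAT band shift is blind to that background.

Dialyse or desalt both proteins into 50 mM Tris pH 7.5, 100 mM NaCl and 0.5 mM DTT. Use three dialysis changes or two successive spin columns, since one can leave too much phosphate. Then test enzyme, peptide, calmodulin and buffer separately with the reagent. Each should read close to water, and anything still green needs cleaning up or replacing. Use disposable plastic, because glassware detergents can contain phosphate.

For the assay, supplement that buffer with 6 mM MgCl2, 0.5 mM CaCl2 and 250 nM calmodulin. Try 10 to 100 nM enzyme with 150 µM RII phosphopeptide in 50 µl at 30°C, sampling over 30 minutes. Run 0 to 2 nmol phosphate standards in the same buffer, and take initial slopes below roughly 10 to 15% conversion. For time zero, add the reagent before the enzyme.

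If the background clears but wild type stays flat, add 0.5 mM MnCl2 and try fresh calmodulin. Digesting some peptide with alkaline phosphatase will confirm that it carries releasable phosphate.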